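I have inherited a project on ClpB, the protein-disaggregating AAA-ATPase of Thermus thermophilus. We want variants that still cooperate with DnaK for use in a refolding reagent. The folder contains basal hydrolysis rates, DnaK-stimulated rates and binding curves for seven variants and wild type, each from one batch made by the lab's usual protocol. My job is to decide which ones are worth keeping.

Numbers like these come from proteins that spent hours in one purification buffer, whose nucleotide content can affect each variant differently. I could discard a useful variant or keep a faulty one, and a last-minute dose of ATP would not reliably protect me. I will halve every harvest, wild type too, and purify with either no added nucleotide or 1 mM ADP from lysis onward. After equalising assay ADP, I will rank variants against wild type within each condition. Since the precedent is a single enzyme, I will try a few ClpB pairs first.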